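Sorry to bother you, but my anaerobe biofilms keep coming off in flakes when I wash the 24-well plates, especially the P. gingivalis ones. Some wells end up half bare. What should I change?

Change the wash first, because P. gingivalis biofilms are loosely attached and easily lifted by a pipette jet or vacuum line. These are the fixes, in the order I would try them:

1. Reduce the shear. Tilt the plate and pipette off slowly from the edge, leaving about 100 µL. Run 500 µL of room temperature PBS down the wall over five seconds or so, and wash only once or twice. Work on a few wells at a time so that none dries out.
2. Harvest earlier. Thick or starved biofilms peel in sheets, so compare 24, 48 and 72 hours. For longer growth, replace half the medium daily with reduced broth containing haemin and menadione.
3. Improve attachment. Use tissue culture treated plates, and try coating with sterile clarified saliva for one to two hours at 37°C. Check your strain too, since ATCC 33277 generally attaches much better than W83.
4. Seed fewer cells when growing P. gingivalis alone, because a heavy inoculum can leave less attached biofilm. This may not be the cause of your flaking, so try OD600 0.01 beside your usual density for 72 hours and see which retains more after washing. Set the density separately for other species and mixed biofilms.

One trial plate can separate these. Compare your usual wash with the gentle one on coated and uncoated wells at both densities, and photograph it before and after. Bare patches where the liquid lands implicate the wash, edges lifting beforehand suggest overgrowth, and whole sheets sliding off despite gentle handling suggest poor attachment.

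If they still flake and your readout is crystal violet, remove the medium, fix with methanol for 15 minutes and air dry before washing. That also retains some settled cells, so treat every well alike. For viable counts, skip fixation and grow on coverslips that you can dip gently in reduced PBS. Record half-bare wells as detached, since their readings will understate growth.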